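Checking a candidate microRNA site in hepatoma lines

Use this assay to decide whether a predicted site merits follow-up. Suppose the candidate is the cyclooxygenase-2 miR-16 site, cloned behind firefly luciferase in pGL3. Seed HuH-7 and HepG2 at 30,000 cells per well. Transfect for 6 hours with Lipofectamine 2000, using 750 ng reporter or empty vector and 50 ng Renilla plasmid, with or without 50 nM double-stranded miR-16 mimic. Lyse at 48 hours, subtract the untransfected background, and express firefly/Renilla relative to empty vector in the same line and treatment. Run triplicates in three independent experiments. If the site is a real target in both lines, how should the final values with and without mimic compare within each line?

The mimic's guide strand loads into Argonaute, which pairs with the site in the reporter's 3′ UTR, reducing translation and speeding decay of the firefly message. Renilla corrects for transfection efficiency, and dividing by empty vector under the same treatment removes general effects of the mimic on the cells or vector.

Both lines already make miR-16, so the reporter may read below 1 without mimic. This would hide a response only if repression were already near its maximum. That is unlikely with an abundantly expressed plasmid reporter, and 50 nM mimic adds substantially to the endogenous pool.

A real site should therefore give a lower final value with mimic than without it in both HuH-7 and HepG2. As a rough illustration, a value of 0.8 might fall to 0.5, although the starting value and the size of the drop can differ between lines. Average the triplicates and compare treatments across the three independent experiments. A consistent decrease means that the site merits follow-up.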